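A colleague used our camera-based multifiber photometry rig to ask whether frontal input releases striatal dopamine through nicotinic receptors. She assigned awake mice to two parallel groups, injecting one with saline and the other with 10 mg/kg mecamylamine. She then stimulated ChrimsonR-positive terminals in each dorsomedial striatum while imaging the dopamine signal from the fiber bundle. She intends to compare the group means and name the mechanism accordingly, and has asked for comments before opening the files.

A quick reading of similar means would dismiss nicotinic receptors when they may support much of the response. Injected mecamylamine can leave dopamine driven by cortical terminal stimulation nearly untouched, whichever detector or group design is used. Adding a sensory control would not settle it, because the same dose can strongly suppress sensory responses. Side effects in the periphery leave little room to raise it.

The essential revision is to put the antagonist directly into the tissue being recorded.

1. Fit mice with optofluid cannulas, which carry light and fluid to one site. Her present animals would need added infusion access, so new surgeries are likely.
2. Dissolve mecamylamine in sterile saline at 2 µg/µL on the day, filter it, and load a pump-mounted 10 µL gas-tight syringe.
3. Acquire roughly 7.5 minutes of baseline with trials 30 seconds apart. Begin with 625 nm light at 5.5 mW, using 10 ms pulses alone and in 20 Hz trains of three and ten.
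4. Run the pump at 0.06 µL/min for about 10 minutes, then acquire the same series again.
5. Make each animal its own control with an identical saline infusion on a different day, balancing which comes first.
6. Extract the maximum within two seconds of stimulation. Any z-scoring must use a shared mean and standard deviation for the two recordings, since separate scaling can hide a drop.
7. Express the later peak as a percentage of baseline, and compare treatments within animals for each pulse count.

She should anticipate losing somewhat more than half. What persists might reflect unblocked receptors, cortical branches to the midbrain, or muscarinic signaling.

Support for these settings is narrow, and the roughly 10 mM solution may also inhibit NMDA receptors. She can examine that by recording evoked acetylcholine during the same procedure and checking that it holds up.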